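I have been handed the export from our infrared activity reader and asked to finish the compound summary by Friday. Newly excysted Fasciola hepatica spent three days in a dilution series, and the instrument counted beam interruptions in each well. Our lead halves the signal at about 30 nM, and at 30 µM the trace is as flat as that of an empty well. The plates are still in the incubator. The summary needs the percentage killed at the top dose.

What does a flat trace tell me? A paralysed fluke interrupts no more beams than a dead one, and juveniles can lie alive and still for days, even at a thousand times the motility IC50. So neither the flatness nor the potency gives me a percentage killed. I need to wash these same flukes today, stain them with fluorescein diacetate and propidium iodide alongside live and killed controls, and count green-only as viable and red-only as dead. Until then, I will write "motility abolished, survival not determined" and leave out "flukicidal".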